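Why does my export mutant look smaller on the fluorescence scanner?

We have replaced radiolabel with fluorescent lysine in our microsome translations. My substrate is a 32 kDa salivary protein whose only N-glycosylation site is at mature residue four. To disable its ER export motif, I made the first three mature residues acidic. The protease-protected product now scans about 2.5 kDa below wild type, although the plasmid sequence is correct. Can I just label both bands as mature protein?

Check first, because acidic residues between the cleavage site and a nearby intact sequon can block glycosylation while cleavage proceeds normally. Wild type can gain its glycan even though its export receptor binds next door during translation, leaving the mutant 2–3 kDa lower.

Change the acceptor asparagine to glutamine in both constructs, and scan all four with and without Endo H. An unglycosylated, cleaved mutant matches both glutamine standards and stays put on digestion, while wild type drops to join it. Some acidic mutants keep their glycan and labs report mixed results, so let these lanes decide your labels.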